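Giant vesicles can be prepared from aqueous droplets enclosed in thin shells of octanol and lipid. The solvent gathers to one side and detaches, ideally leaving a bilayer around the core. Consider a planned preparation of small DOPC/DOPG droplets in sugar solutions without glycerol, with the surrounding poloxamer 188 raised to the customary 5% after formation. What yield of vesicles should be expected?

Almost all may burst, although the departing oil suggests success. Outcomes vary inexplicably between laboratories, so compare small dye-loaded batches at 5% and 0.1% w/v, adding poloxamer identically. Count filled, oil-free vesicles apart from capped ones.

Where only 5% causes rupture, adopt the complete salt-free 0.1% recipe, without downstream addition. Oil separation may then stall. For DOPC/DOPG droplets near 16 µm, slower confined flow (about 1 mm/s), extra lipid or more DOPG helps. Centrifugation rescues some samples, so give persistent caps one minute at 2,000 × g.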